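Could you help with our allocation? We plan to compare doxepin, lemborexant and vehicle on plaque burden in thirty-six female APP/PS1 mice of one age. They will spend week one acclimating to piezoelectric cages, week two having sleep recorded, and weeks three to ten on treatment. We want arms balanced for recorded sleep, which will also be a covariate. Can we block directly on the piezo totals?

An unfamiliar cage can disturb sleep, but your acclimation week covers that.

What made me pause was the matching of drug groups on an inferred quantity. If one group has more of a side trait that lifts the reading, matching the readings leaves the real quantity unequal. Piezo cages can credit doxepin-treated mice with excess sleep, probably because they lie still while awake. That is why equal gains under two drugs need EEG/EMG confirmation.

For that to happen, though, a drug must be acting during the recording. Yours ends in week two, before any mouse is dosed, so a later assignment to doxepin can't affect its score.

Use the totals as they are. Average each mouse's daily sleep, rank the animals, and form twelve consecutive trios. Randomise one member of each trio to each arm, and carry baseline sleep into the plaque analysis as you intended.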